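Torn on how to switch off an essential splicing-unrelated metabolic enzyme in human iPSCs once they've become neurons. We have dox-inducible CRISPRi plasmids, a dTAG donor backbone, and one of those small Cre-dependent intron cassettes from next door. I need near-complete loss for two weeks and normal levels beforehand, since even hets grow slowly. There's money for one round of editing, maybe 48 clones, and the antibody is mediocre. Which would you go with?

I'd go with dTAG, provided the enzyme is cytosolic or nuclear and tolerates a terminal tag. Metabolic enzymes can persist for many days in neurons, so stopping synthesis could use up much of your two weeks. Degradation usually takes hours, and an HA epitope in the donor gets around your antibody.

The main risk is that tagging lowers abundance or activity, which matters when even hets grow slowly. I'd run it this way:

- Choose the terminus from the structure and any published fusions, avoiding targeting signals and oligomer interfaces. Test degradation and, if possible, activity with a transiently expressed fusion first.
- Use Cas9 RNP cutting within about 10 bp of the insertion site. Enrich for biallelic edits, ideally with two donors carrying different 2A-linked markers, and check the pool before picking your 48 clones.
- Keep two or three clones with both alleles tagged, normal karyotypes and parental growth and enzyme activity. Check copy number, since a deletion can masquerade as homozygosity.
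- Titrate dTAGV-1 from about 10 to 500 nM in neurons, reading out at 6 and 24 hours. Replenish every two or three days and confirm loss on days 7 and 14 by HA blot and activity or metabolite levels. Include vehicle controls and treated parental neurons.

The Cre-dependent intron is better if the enzyme is in the mitochondrial matrix or secretory lumen, or if neither end tolerates a tag. It leaves the protein sequence intact, but also needs both alleles edited and can reduce baseline expression. At some sites, though not all, its donor splices straight to the next exon and drops the rest of the host exon. Insert it where that loss would shift the frame, and check the normal junction between those exons by qPCR before Cre. Deliver Cre by lentivirus or AAV and allow a week or more for protein decay.

Dox-inducible CRISPRi comes last, because leak could slow your iPSCs and the inducible promoter often silences during differentiation. However, constitutive lentiviral CRISPRi delivered directly to neurons is a good fallback that needs no new clones.

Freeze some of the edited pool so that you can pick again without paying for another edit.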